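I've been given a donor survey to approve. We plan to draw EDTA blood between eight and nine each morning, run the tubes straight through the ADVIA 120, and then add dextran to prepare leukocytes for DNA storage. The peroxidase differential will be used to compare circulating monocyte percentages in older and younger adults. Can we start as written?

Most people would ask about daily rhythms in blood counts, but everyone is sampled in the same hour. I linger instead over a marker-based count sharing a protocol with a stressful procedure, since affected cells can lose their label. Sensory neurons heavily loaded with a viral reporter can lose the stain used to count them, possibly through disrupted protein synthesis.

With leukocytes, isolation makes neutrophils release myeloperoxidase, so that some register as monocytes. For that to distort our survey, isolation would have to precede the reading. Our dextran goes in afterwards, and we want no differential on the stored cells.

We can start. Fresh, unprocessed blood is what this differential is designed for. I'll run the normal daily controls, record the automated percentages as the donors' values, and pass the tubes on for sedimentation.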